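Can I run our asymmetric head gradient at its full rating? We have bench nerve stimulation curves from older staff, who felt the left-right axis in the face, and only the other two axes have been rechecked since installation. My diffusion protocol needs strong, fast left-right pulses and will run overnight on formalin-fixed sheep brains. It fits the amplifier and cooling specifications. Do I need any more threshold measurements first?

No, you can work to the hardware ratings as usual. Bench curves become a concern when living people enter the coil: the left-right threshold climbs steeply with age and footward head position, so younger or more deeply inserted participants can feel stimulation much earlier than predicted. Your samples are fixed brains, which have no functioning nerves, so there is no sensation threshold to overestimate. Run the protocol within the specified amplitude, slew rate, and duty cycle. Testing more volunteers would change nothing about this experiment.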